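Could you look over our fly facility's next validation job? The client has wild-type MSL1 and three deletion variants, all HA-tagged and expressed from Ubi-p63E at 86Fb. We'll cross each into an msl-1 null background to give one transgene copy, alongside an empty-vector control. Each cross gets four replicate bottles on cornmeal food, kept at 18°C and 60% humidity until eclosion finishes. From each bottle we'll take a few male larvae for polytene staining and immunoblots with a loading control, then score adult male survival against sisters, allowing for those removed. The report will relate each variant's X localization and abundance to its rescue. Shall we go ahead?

Your design suits the client's question. A shared landing site and a single transgene copy make position and dosage unlikely explanations for differences between variants, and the immunoblots will show whether a deletion lowers protein abundance. Ubiquitous expression should not compromise the sisters as a reference, because females lack the MSL2 needed to assemble the complex.

Rearing at 18°C will slow development, and partly rescued males may emerge late, but scoring until eclosion finishes covers that. Cool conditions could also favor a marginally stable variant, so the conclusions apply to that temperature. Still, localization, abundance and survival all come from the same bottles, and 18°C generally gives good polytene chromosomes, so I see no reason to change it. You already allow for the larvae removed, and the wild-type and empty-vector crosses define the range of rescue.

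The point I can't settle from your description is how you will recognize null larvae. If the crosses segregate an ordinary CyO balancer, Curly will identify heterozygous adults but tell you nothing at the larval stage. Those heterozygotes make endogenous MSL1, which could dimerize with a tagged variant and carry it to the X, or compete with it for partners. Where rescue is poor, the healthiest male larvae would also be disproportionately heterozygous. You would then risk reporting that a variant localizes normally yet fails to rescue, when the staining and survival came from different genotypes. Your stocks may well deal with this already.

Go ahead, provided the null larvae can be identified. If your balancer carries a larval marker, the job needs no changes. Otherwise, rebalance msl-1 over a GFP-marked CyO before setting up the bottles, and take only GFP-negative males for staining and blots.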